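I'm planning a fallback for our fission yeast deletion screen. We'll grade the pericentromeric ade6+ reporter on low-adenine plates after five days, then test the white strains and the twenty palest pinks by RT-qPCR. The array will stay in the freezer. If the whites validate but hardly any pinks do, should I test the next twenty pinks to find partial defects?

Best answer: That would mean going deeper into a ranking whose middle had already disappointed you. When unrelated influences can produce modest scores, relaxing the threshold tends to admit more of them.

Many pinks probably reflect pigment changes unconnected with silencing, although this is unconfirmed. Another poor batch might wrongly persuade you that partial mutants hardly exist.

Change the readout instead. On thin but useful evidence, intermediate growth without adenine has about four times the proportion of known silencing genes that intermediate colour has, despite similar performance on strong defects.

Repin the entire array in quadruplicate on adenine-free PMG. After roughly five days at 32°C, when a sir2Δ control outgrows wild type, classify growth as strong, intermediate, marginal or wild type. Test all strong and intermediate growers, even red ones, and drop the allocation for pinks.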